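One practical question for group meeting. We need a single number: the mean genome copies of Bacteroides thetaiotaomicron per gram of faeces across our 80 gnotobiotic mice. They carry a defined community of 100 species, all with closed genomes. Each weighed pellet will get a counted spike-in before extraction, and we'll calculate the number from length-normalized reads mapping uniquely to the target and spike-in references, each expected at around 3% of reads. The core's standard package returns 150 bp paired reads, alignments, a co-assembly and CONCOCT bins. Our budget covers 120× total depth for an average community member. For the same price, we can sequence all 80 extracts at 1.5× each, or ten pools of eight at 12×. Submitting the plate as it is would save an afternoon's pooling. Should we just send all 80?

The worrying figure is 1.5×, which would be thin for assembling genomes from any one mouse. But you already have closed genomes, and your number comes from the alignments, so the quality of the co-assembly and CONCOCT bins has no bearing on it. What matters is whether each library gives enough reads to count.

Assuming a typical genome of 4 Mb, 100 species at 1.5× comes to 600 Mb, or two million read pairs per mouse. At 3% each, the target and spike-in get about 60,000 pairs apiece, giving a counting error of roughly 0.6% on their ratio. That is far below ordinary variation between mice, and the denominator is much too large for noise in it to bias the ratio appreciably.

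Could close relatives take away the unique reads? Other Bacteroides may share sequence with your target, but paired 150 bp reads generally separate species well, and the closed genomes tell you which length is uniquely mappable. Even losing half the target reads would only raise the error to about 0.7%. Pooling would leave the ambiguous fraction unchanged. Nor would it correct any difference in extraction efficiency between target and spike-in, since that is fixed before the extracts are combined.

That leaves whether pools suit you better because you only want a mean. Both designs buy the same total number of reads, so deeper pools bring no real counting advantage. They also change the averaging. A pool reports summed target over summed spike-in, which weights each mouse by its contribution of spike-in DNA, and that need not reproduce the arithmetic mean of copies per gram. Separate libraries let you apply each pellet's own mass and spike-in count before averaging. They also show you any aberrant animal, and a failed library costs one mouse instead of eight.

I'm confident the easier option is also the better one here. Send all 80, calculate copies per gram for each mouse, and average those values.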